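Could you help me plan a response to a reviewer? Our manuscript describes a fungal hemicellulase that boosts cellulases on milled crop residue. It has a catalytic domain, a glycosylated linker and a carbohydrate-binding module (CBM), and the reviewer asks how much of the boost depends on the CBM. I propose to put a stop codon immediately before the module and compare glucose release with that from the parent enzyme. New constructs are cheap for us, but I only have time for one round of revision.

Make two deletions: the one you propose, and another that removes the linker too. A linker left behind can drag down your control and so flatter the CBM. In the case of a fungal GH10 xylanase on milled rice straw, with solids and conversion both low, it enlarges the apparent benefit about fourfold in dose terms, although the parent remains the best of the three. The leading explanation is that the linker holds the enzyme on straw nonspecifically, away from xylan, and the less favoured one is that its bulk obstructs access. Experience is mixed across laboratories, so let your own residue show whether your enzyme is affected.

First, produce the parent and both deletions in the same host.

Second, obtain melting temperatures and choose a hydrolysis temperature comfortably beneath them all. A bare domain can lose about 5 °C, perhaps from an unfinished terminal helix, perhaps from losing a linker that steadied it. If yours drops, test a version running a few residues past that helix, and adopt it only if the stability comes back.

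Third, set up replicate dose series on the residue, with constant cellulase and 0 to about 60 nmol of construct per gram of glucan. Purified or chromogenic substrates can conceal the handicap, as can a normal melting curve.

Fourth, read glucose at 24 hours and interpolate each construct's dose for a shared yield. Do so at several yields, with confidence intervals, as small yield differences can stretch into large dose ratios.

Finally, divide the bare domain's dose by the parent's to get the net benefit of CBM plus linker. Divide the linker-bearing dose by the bare dose to get the linker's apparent effect. Your stop-codon mutant alone would give their product. Tell the reviewer that neither deletion is assured of isolating the CBM, and present both comparisons unless the deletions agree within error.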